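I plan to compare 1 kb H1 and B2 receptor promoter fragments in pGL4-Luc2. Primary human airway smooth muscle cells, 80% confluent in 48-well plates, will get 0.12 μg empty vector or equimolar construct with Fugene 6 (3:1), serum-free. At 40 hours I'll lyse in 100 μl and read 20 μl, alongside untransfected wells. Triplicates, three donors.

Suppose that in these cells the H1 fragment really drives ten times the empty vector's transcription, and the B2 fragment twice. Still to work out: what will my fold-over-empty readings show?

Fugene 6 carries plasmid into a fraction of the cells, and those cells make luciferase at a rate set by the sequence upstream of luc2. The light from a well is therefore roughly proportional to the number of plasmid copies reaching nuclei multiplied by the transcription per copy, plus a small background. Empty pGL4 has no promoter but still gives a low level of transcription. All three plasmids encode the same enzyme, and equimolar dosing supplies the same number of copies.

Primary airway smooth muscle cells transfect rather poorly, so could low uptake make a promoter look weak? Within a donor, all three plasmids go into the same cells with the same reagent, and a 1 kb insert should make little difference to delivery. Low uptake will reduce all three signals by about the same factor, which cancels in the ratio. It would matter only if the empty vector signal sank into the background noise. As a rough estimate, each well holds 10,000 to 20,000 cells, so even 5% transfection gives 500 to 1,000 expressing cells, and I will read a fifth of their lysate. With 40 hours of expression and the very low background of a luciferase assay, that should be enough, and my untransfected wells will show the margin directly.

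My readings should therefore show about 10-fold over empty vector for H1 and about 2-fold for B2, making H1 roughly five times as active as B2. I will subtract the untransfected reading, average the triplicates and divide by the empty vector mean within each donor before combining the three donors. Raw counts may differ severalfold between donors, but the ratios should agree much more closely. Ordinary well-to-well scatter will be more noticeable against the small B2 increase, while H1 should stand well clear of both B2 and empty vector.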